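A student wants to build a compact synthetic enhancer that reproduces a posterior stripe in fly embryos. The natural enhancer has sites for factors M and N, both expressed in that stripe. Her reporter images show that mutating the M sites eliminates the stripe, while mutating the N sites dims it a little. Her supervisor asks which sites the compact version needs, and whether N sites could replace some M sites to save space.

**1. What would a design based directly on these images get wrong?**

It would treat M and N as interchangeable activators of different strengths. Yet the same images would arise if N were a strong repressor that M keeps from acting. Removing already neutralized N sites would change little, while removing M sites would let N silence the stripe. Swapping M sites for N sites could then switch her enhancer off.

**2. What must she measure before choosing sites?**

She needs to see whether mutating both sets restores expression. Depleting M is no substitute, because either explanation predicts a loss. She should stain the wild type, both singles and the double together, scoring each stripe separately against a co-stained reference. Scaling to each embryo's maximum would conceal overall changes. She then calculates:

D1 = N mutant − wild type

D2 = double mutant − M mutant

A clearly positive D2 with a near-zero or slightly negative D1 indicates counter-repression. A design retaining N sites then needs M sites to protect it, and M might supply activation too. If both differences are positive, N is an ordinary repressor opposing activator M. Without rescue, M remains a plausible activator, though it could counter something untested.

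**3. What should she verify before relying on a rescue?**

She should misexpress N ventrally with all four reporters. For each embryo, she subtracts the normalized peak in unexposed cells from that in exposed cells, then compares these values with control embryos by a rank test, using roughly 10 to 25 embryos per group. Repression should appear in the M mutant and vanish in the double. Any response surviving N site mutation is probably indirect.

She should also check her mutations against overlapping predicted and footprinted sites, especially if the rescued stripe widens, which suggests damage to another repressor's site. Small decreases can depend on the fragment, so the compact enhancer needs its own test. Finally, she should retain the native site sequences, since these experiments establish neither the mechanism nor that M is the protein responsible.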